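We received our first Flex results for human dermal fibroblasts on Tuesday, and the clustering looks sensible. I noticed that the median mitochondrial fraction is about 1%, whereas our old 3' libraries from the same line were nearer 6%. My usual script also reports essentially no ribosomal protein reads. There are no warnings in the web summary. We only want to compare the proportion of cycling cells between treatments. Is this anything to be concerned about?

No, both observations are expected with Flex, and you can go ahead with the comparison. Flex only counts transcripts targeted by its probes, and the standard panel leaves out ribosomal protein genes. Mitochondrial transcripts are also measured through a limited set of probes, so 1% isn't comparable with the 6% from your 3' libraries.

Remove any ribosomal filter or regression from your script, and set the mitochondrial cutoff from the new distribution, since the old one may now exclude almost nothing.

For cycling cells, run Seurat's CellCycleScoring or the Scanpy equivalent on all samples normalized together, using the S and G2/M genes present in your data. Don't regress out cell cycle. Check that the cells called cycling express MKI67, TOP2A or MCM genes, because the scores are relative and can assign weakly positive resting cells to S or G2/M. If that happens, use a stricter threshold and apply it to every sample.

Then calculate the cycling fraction for each independent culture and compare those values, ideally with at least three replicates per treatment, using propeller or a quasibinomial model. Check that depth is similar between groups and that an upper UMI cutoff isn't discarding large G2/M cells. It's also worth noting confluence at harvest, since contact inhibition in fibroblasts can easily mimic a treatment effect.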